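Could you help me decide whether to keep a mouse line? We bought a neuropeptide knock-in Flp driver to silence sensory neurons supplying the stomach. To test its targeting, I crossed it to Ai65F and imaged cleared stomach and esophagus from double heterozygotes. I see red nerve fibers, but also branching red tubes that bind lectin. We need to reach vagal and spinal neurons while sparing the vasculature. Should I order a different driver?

Keep the driver for now. Ai65F has its own promoter and can produce tdTomato in gut, bladder and tracheal vessels with no Flp present. Those tubes are probably background, so rejecting the line could waste a good tool.

First, clear stomach and esophagus from mice carrying one Ai65F copy and no driver. Use your existing staining and imaging settings. A skin sample cannot substitute, because background differs between organs.

Second, compare genotypes separately for tubes and fibers. Vessels that are red in both give no evidence of vascular Flp activity, even if adjacent nerves require Flp. The evidence for this background is qualitative and narrow, so if your control vessels are clean, investigate the driver.

Third, assay the neuropeptide transcript in red and dark neurons from vagal and dorsal root ganglia. For each site, divide red, transcript-positive cells by all transcript-positive cells. Coverage can be good in one and poor in the other.

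Finally, check where your silencing construct itself is expressed, since it need not behave like Ai65F.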